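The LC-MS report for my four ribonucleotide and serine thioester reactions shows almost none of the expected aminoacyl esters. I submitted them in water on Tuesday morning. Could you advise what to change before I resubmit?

My best bet is that the esters hydrolysed before injection, though with nucleotides, little may have formed. Their half-lives can be hours or less around neutral pH, so a wait in the queue could erase a successful reaction. Check the injection times, then work through these in order:

1. Protect the samples. Dilute aliquots of fresh reactions into cold aqueous formic acid, checking that they reach about pH 3. Book a slot with the autosampler at 4 °C, and freeze them if there is a delay.

2. Check the substrates. A 5′-mono-, di- or triphosphate can strongly suppress this reaction, probably by making the diol less acidic. This may not hold everywhere, so run a plain nucleoside, such as uridine, beside its nucleotide and switch if it does better.

3. Check the method. These polar esters can elute with the salts, which suppress ionisation. Request an aqueous-compatible C18 column, 0.1% formic acid, a start at 0 to 2% acetonitrile and gentle source settings. Ask for extracted ion chromatograms and whether the early flow went to waste.

4. Check the reaction. Use fresh thioester in about tenfold excess, adjust to pH 6.5 after adding it, and sample at 2, 6 and 24 hours.

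Before resubmitting all four, send the nucleoside and nucleotide reactions as two aliquots each, one freshly acidified and one left overnight diluted in water. Ester in only the acidified aliquot confirms loss while waiting. If all are blank, follow the nucleoside reaction by proton NMR in D₂O, looking for new downfield ribose signals. Run alanine thioester alongside if you have it, to reveal any problem specific to serine.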